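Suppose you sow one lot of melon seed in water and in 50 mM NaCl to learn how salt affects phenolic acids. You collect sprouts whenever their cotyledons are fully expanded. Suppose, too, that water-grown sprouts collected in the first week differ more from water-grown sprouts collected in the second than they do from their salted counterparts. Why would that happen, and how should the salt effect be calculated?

In melon, the same visible stage does not mean the same chemistry. Sprouts ready a week late average roughly four times the hydroxycinnamic acids and a quarter of the hydroxybenzoic acids, while summed phenolics differ far less. The reason is unsettled. Slow germination might be responsible, or growth in an older, thinned tray might be. The following holds either way.

Let E and L be a compound's concentrations in early and late sprouts, and let f be the late fraction of harvested dry mass. Grinding everything together gives

C = (1 − f)E + fL.

For hydroxycinnamic acids, L is about 4E, so C is about E(1 + 3f). Raising f from one fifth to two fifths would therefore lift C by over a third with neither cohort changing.

Now mark the salted values with primes and subtract:

C′ − C = (1 − f′)(E′ − E) + f′(L′ − L) + (f′ − f)(L − E).

The first two terms contain the cohorts' responses, which can differ. The third comes purely from changed proportions, and salt can enlarge the late share. One pooled difference cannot distinguish these terms, so you need to measure their parts. That doubles the samples, and the case for it rests on this reasoning, without a direct trial against pooling.

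1. Grow replicate trays at 20 °C with 12 hours of daily light.
2. Take only fully expanded sprouts, aiming initially for days 6 and 14 after sowing in water and days 7 and 16 in salt.
3. Count, dry, weigh and assay every pick from every tray individually.
4. For each compound, fit treatment, cohort and their interaction, with a random tray term to link picks grown together.
5. Report E′ − E and L′ − L as the salt effects, alongside each cohort's share and harvest day.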